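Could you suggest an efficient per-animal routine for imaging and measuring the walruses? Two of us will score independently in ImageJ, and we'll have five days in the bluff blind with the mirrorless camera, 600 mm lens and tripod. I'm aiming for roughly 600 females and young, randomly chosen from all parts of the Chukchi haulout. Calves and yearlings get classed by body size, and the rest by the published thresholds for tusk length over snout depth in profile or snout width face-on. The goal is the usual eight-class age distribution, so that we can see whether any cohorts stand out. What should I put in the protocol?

Six hundred animals in five days is 120 a day, or a few minutes each, so one sharp photograph apiece is tempting. Distance cancels out of your ratios, and a 600 mm lens at that range gives little perspective distortion. Head angle doesn't cancel, however, and you are looking down on animals whose heads tilt freely.

Face-on, tusks pointing toward or away from you shorten while snout width stays the same. A 30 degree tilt removes about 13% of the ratio, and 45 degrees removes 29%. That can push animals into younger classes and create an apparent strong cohort. Random selection won't remove this bias, and two scorers can agree perfectly on the same misleading photograph. Profiles are safer because tusk length and snout depth run roughly parallel and shrink together, but accepting only profiles would cost you many animals.

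A short video lets you find the right angle as the head moves. Simply taking the largest ratio would overcorrect, since a sideways turn narrows the snout. You want a true profile, or a symmetrical frontal view at the point in a nod when the tusks look longest. Calves and yearlings escape this problem because they are classed by size, and only need an adult beside them in view.

I would therefore write the protocol around clips. Work through mapped sectors to limit repeats, select each animal randomly, speak its ID, and record 20 to 30 seconds of 4K video at a fast shutter speed, extending to two minutes if it hasn't moved its head. That is at most 20 hours of recording. Afterwards, each of you independently picks the best frame, exports it to ImageJ, measures tusk and snout, and records view, ratio and class, settling disagreements from the clip. Revisit animals that never show a usable angle, and log any remaining as unclassified, since substituting active neighbours could favour the young. Then tabulate the eight classes, reading the older ones as pools of several birth years.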